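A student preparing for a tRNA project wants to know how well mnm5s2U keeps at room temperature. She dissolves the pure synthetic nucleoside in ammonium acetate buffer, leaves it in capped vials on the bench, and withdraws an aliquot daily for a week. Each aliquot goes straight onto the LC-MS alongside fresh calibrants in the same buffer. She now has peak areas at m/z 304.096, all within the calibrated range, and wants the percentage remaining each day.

**1. How do these peak areas arise?**

Dissolved mnm5s2U elutes from the column and is protonated in the ion source. Within the linear range, its peak area tracks the concentration of intact free nucleoside in the vial.

**2. When can this ion undercount mnm5s2U, and is this such a case?**

It can undercount when the modification must first be released from RNA with Benzonase, venom phosphodiesterase I and alkaline phosphatase. Some stays in a dinucleotide, and some can emerge as an unidentified product 154 Da heavier, near m/z 458.1. Limited evidence suggests that this product forms during cleavage, so neither a vanishing dinucleotide nor good spike recovery excludes it. This student, however, began with pure nucleoside in buffer. Nothing was cleaved from RNA, and the free form is exactly what she wants to measure.

**3. How should she calculate her answer?**

She should use each day's calibration line as usual: concentration = (area − intercept) / slope. The percentage remaining is 100 times that concentration divided by the starting concentration. A decline beyond measurement scatter indicates real loss from solution.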